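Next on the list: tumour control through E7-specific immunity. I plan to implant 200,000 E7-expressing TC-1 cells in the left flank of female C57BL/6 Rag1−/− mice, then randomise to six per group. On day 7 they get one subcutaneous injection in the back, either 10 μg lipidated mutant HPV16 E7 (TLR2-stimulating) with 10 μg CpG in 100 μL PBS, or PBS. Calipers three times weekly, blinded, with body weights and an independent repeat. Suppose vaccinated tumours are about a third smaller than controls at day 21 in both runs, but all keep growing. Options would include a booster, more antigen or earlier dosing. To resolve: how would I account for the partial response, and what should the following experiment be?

Let's start with what this vaccine needs from the mouse. The usual TC-1 experiment uses immunocompetent C57BL/6 animals, in which dendritic cells present E7 and prime CD8 T cells that kill the tumour. Our hosts are Rag1−/−, so they cannot rearrange antigen receptor genes and have no mature T or B cells. Could a few leak through? Rag1 knockouts are essentially non-leaky, and we haven't transferred any lymphocytes, so there is no E7-specific response to measure.

We do still have NK cells, macrophages and dendritic cells, and we are giving two innate stimulants: the lipid acts through TLR2 and CpG through TLR9. The resulting cytokines, including IL-12 and interferons, can activate NK cells and macrophages and slow a tumour at a distant site. A one-third reduction with continued growth is a plausible size for that effect. Since PBS lacks both the antigen and the stimulants, our comparison makes an adjuvant effect look like vaccination, and a repeat would reproduce it. General sickness might also slow growth, but we would expect appreciable weight loss if that explained so much.

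So we would attribute the partial response to antigen-independent effects, most likely innate activation. A booster, more lipidated protein or earlier dosing might increase that effect, but none can create E7-specific immunity in these mice.

The next experiment, and ideally the first, should use wild-type female C57BL/6 mice with the same implantation and day 7 dose. We would compare the full vaccine, an irrelevant lipidated protein plus CpG, and PBS, keeping Rag1−/− groups alongside only if we want to measure the innate contribution. About a week after dosing, we would measure E7 49–57-specific CD8 cells by H-2Db tetramer or interferon-γ ELISpot, and include a CD8-depleted vaccine group. Protection beyond the irrelevant protein that disappears with depletion would demonstrate E7-specific control, and dose optimisation could follow.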